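How can a protein that coats lipid droplets fail a test for being on lipid droplets? In crude algal preparations, candidates are often required to be enriched over control fractions. An abundant coat protein may show no enrichment, possibly because contaminants dilute it while shed copies enter the controls. Whenever we insist on a property that only some true cases have, we undercount the rest.

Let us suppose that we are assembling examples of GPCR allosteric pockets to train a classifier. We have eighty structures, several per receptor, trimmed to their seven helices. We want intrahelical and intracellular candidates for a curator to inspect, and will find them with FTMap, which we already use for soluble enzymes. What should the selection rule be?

The tempting requirement, our version of enrichment, is 16 probe clusters. Real pockets that fall below it are our coat proteins. They probably score low partly because orthosteric and lipid sites collect some of the probes. The curator would never see them, and the classifier would learn that allosteric pockets are always strong hot spots.

The droplet researchers can turn to abundance, but our alternative has to come from knowledge of receptors. Potent ligands occupy these pockets at 7 to 13 clusters, so the soluble-protein threshold must go, and no lower one has been validated. Select by position within each structure. Send the curator every pocket in FTMap's or FTSite's top three, plus any that rises that high when hot spots about 5 Å apart in one cavity are combined. Passing in one structure is enough, and overlaid ligands and lipids will show which sites to set aside.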